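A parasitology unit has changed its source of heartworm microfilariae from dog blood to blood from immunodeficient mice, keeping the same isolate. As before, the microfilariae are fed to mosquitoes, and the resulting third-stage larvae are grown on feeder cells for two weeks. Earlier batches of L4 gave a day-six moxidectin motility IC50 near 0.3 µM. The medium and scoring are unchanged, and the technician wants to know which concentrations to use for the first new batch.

Centre the series on the existing 0.3 µM value. This choice follows from how the counts arise.

Each larva stops moving once exposure exceeds its tolerance, and the percentage immotile at concentration C is modelled as bottom + (top − bottom) × C/(IC50 + C). The final fraction equals about 0.09 at a tenth of the IC50 and 0.91 at ten times it. That span captures most of the curve, provided the old IC50 applies to the new larvae.

It can fail to apply when L4 develop inside a host. Those larvae grow normally and can be far less sensitive than stunted cultured ones, which calls for doses two to three logs higher. Here, however, the mice supply only microfilariae. Development to L4 still takes place on feeder cells, so that difference in rearing is absent.

Use vehicle plus 0.01, 0.03, 0.1, 0.3, 1, 3 and 10 µM, with matched solvent. Score on day six, confirm that responses straddle 50% and level off, and fit as usual.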